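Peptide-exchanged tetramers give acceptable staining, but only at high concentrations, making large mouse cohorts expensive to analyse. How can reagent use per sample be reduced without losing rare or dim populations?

Start by improving peptide loading, because needing high concentrations often means that only some tetramer arms are functional. Compare against a refolded tetramer on the same cells. If yours is much weaker, repeat the exchange with 50 to 100 µM fresh peptide, spin out aggregates, and remeasure the monomer before adding streptavidin stepwise at one per four monomers. Exchange losses otherwise leave streptavidin in excess and lower valency. If you use TAPBPR-bound H-2Dd, a short exchange leaves chaperone attached and can roughly double the dose needed. Load it overnight at 4 °C with a tenfold peptide excess, wash the tetramers on a 100 kDa filter and check by gel that TAPBPR is gone, though they may still not match refolded ones.

Next, make each bound tetramer count. Pretreat cells with 50 nM dasatinib for 30 minutes at 37 °C, stain with PE or APC tetramer before adding anti-CD8, then wash and add unconjugated antibody against the fluorophore at about 10 µg/mL for 20 minutes on ice. This limits internalisation and loss during washes, often allowing severalfold less reagent. For mouse CD8, use clone 53-6.7, since CT-CD8a can block binding. Omit dasatinib if you need functional readouts.

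Then shrink the stain. Going from 100 to 25 µL saves 75% at the same concentration, and negative CD8 enrichment lets a spleen sample fit a much smaller volume while keeping rare cells.

Titrate twofold on a sample containing known dim cells, with an irrelevant tetramer alongside. Choose the lowest dose that preserves their frequency, since bright cells will look fine well after dim ones disappear. For one or two epitopes used constantly, bulk refolded monomer may be cheaper overall.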